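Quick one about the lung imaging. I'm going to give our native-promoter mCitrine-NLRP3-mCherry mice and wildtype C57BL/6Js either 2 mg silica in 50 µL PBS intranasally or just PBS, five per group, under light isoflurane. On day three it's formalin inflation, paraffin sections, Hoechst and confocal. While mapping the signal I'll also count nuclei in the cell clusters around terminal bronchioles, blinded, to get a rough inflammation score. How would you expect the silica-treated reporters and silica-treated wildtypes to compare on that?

Silica settles around the terminal bronchioles and alveolar ducts, where macrophages take it up, suffer lysosomal damage and often die. By day three, 2 mg should have drawn in plenty of neutrophils and monocytes, giving patchy clusters that are largely absent after PBS.

The one reason I'd consider for a strain difference is that the two tags might hamper NLRP3 assembly. To show up in your score, though, the defect would have to be severe and recruitment would have to depend heavily on NLRP3. Early recruitment to silica is also driven by IL-1α from dying cells, TNF, leukotrienes and chemokines, so clusters should form even with somewhat less IL-1β. The native promoter also makes overactivity from excess protein unlikely. With five mice per group and uneven intranasal delivery, a modest tag effect would sit within the scatter of a rough nuclear count.

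I'd expect the silica-treated reporters and wildtypes to look much the same, with overlapping counts and both clearly above their PBS controls.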